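Dear student,

Manganese can vanish from an aerated tank of hydroponic lettuce while the water stays clear. Much of it never enters the plants, possibly because it precipitates or microbes oxidise it, so equating disappearance with uptake flatters the crop. Knowing what has left tells you little about where it went. That brings me to your plan.

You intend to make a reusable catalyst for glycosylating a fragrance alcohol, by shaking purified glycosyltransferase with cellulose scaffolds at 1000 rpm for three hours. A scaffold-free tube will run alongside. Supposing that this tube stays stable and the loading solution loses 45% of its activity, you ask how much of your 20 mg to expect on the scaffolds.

You too are reading arrival from disappearance, which overcounts whenever there is a second exit. Activity is your manganese and the scaffolds are your lettuce, so the tempting answer of 9 mg could be about twice the truth.

Shaking with scaffolds can inactivate enzyme that remains dissolved, however stable it is when shaken alone. The grower must analyse the plants, but your inactive enzyme is still measurable in the liquid. Assay protein before loading and in the supernatant plus rinses, using scaffold-shaken buffer as the blank and checking for precipitate. Take yield from that difference. Then multiply the difference by the starting specific activity, and divide the scaffolds' measured activity by the result to get effectiveness.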